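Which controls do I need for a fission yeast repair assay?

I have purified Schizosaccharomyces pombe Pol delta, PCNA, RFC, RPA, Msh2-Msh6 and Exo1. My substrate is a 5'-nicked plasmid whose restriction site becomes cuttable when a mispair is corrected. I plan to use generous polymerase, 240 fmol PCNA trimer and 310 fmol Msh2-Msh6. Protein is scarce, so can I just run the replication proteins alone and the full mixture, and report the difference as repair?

Best answer: You also need Msh2-Msh6 without nuclease, because your two mixtures may not share a background.

Abundant Pol delta can restore the site by displacing the nicked strand. With budding yeast proteins, a slight excess of Msh2-Msh6 over PCNA nearly shuts this down. Suppression depends on PCNA interaction and does not require mispair binding. Competition for PCNA is plausible but unproven. None of this is established for your species, so test it as follows.

1. Calculate R = moles of Msh2-Msh6 / moles of PCNA trimer. Yours is about 1.3, where the budding yeast system predicts almost complete suppression. Ratios below one can still inhibit partly, so titrate R.

2. Run the core of Pol delta, PCNA, RFC and RPA alone, with Msh2-Msh6, with Exo1, and with both. If the behavior carries over, the core will give product, Msh2-Msh6 will take it close to zero, and both additions will bring it back. About 1 fmol Exo1 per 10 µL is a starting point.

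3. Inspect fragment positions. Displacement leaves a flap that slows one fragment while the other runs normally. Mature repair gives both expected sizes. Record total cut DNA and mature product separately. Normal sizes alone do not prove mismatch-directed repair, since a flap nuclease such as Rad27 can produce them without Msh2-Msh6.

4. Compare the full mixture with Msh2-Msh6 lacking Exo1. This matters most, because subtracting the core could hide real repair. You need not lower Pol delta.

5. If that baseline is nearly empty, raise PCNA above Msh2-Msh6 or reduce Msh2-Msh6. Returning product supports suppression as the explanation.

6. Test recognition separately with a mispair-binding mutant in complete reactions. In budding yeast, such a mutant still suppresses displacement but fails to support Rad27-coupled repair.

Expect no dip if your polymerase makes no background to begin with.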